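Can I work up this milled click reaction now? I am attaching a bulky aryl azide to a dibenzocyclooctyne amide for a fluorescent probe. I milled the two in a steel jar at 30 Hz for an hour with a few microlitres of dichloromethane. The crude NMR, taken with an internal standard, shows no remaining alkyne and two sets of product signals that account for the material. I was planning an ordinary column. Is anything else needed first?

Go ahead with the column. Short milling runs can mislead when a bulky pair depends on copper mesh to supply active Cu(I). In that case, a poor yield calls for one equivalent of sodium ascorbate and 6–8 h of milling before you judge the reaction.

Your alkyne is a strained cyclooctyne, which reacts with azides without copper. There is no catalyst to activate, and with the alkyne consumed, more milling will gain nothing. Two triazole regioisomers are normal for an unsymmetrical cyclooctyne, so purify and characterize them as usual.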